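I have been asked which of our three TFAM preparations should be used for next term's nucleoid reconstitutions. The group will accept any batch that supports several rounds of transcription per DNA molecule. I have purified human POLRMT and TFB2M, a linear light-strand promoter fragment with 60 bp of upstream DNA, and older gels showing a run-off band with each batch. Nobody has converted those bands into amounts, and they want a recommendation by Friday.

The decision rests on absolute yield, so inefficient initiation could make me reject good protein. An end-labeled primer gives one label per primed transcript, but which primer?

I need the RNA trinucleotide matching +1 to +3, labeled on its 5′ phosphate. Its three identical bases look slippery, yet it extends efficiently and specifically. It is the customary dinucleotide that slips, or adds the +4 nucleotide early and stalls. The +2 to +4 trimer looks better anchored but primes poorly. I couldn't correct for either afterward, because the size of the loss isn't established.

I'll check that the repeated nucleotide alone gives no ladder, that the +4 nucleotide alone adds one base, and that all four NTPs give full-length RNA.

Then I'll use 100 nM template, 1 µM each of POLRMT and TFB2M, and saturating primer, titrating every TFAM batch because excess inhibits. For linear-phase samples, transcripts per template equal total primer concentration × run-off fraction of lane counts ÷ template concentration. Those lane counts must include unextended primer. I can recommend a batch peaking around 5–10.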